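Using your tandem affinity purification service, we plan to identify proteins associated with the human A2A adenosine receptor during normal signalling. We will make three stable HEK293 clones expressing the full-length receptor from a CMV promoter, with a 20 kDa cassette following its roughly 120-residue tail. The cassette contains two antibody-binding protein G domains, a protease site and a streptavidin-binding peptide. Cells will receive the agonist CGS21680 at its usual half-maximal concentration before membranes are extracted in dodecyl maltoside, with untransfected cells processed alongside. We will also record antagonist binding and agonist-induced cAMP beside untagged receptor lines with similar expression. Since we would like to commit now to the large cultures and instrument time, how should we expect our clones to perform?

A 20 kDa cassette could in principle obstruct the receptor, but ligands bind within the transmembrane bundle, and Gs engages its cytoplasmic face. The tag shares that side of the membrane, so could it disturb coupling while leaving binding intact? A flexible tail can fold back as easily as extend. If activation became less efficient, antagonist binding would look normal, and even a saturating agonist dose might give full cAMP through spare receptors. The planned half-maximal dose, however, lies where a shift matters most.

Geometry cannot decide whether this happens. Experimental results, though limited so far, indicate that this cassette on the A2A tail usually raises the agonist requirement about twentyfold, with impaired Gs coupling the suspected cause. On a simple hyperbolic curve, the intended half response would become about five percent. Adding more agonist would still leave an abnormally signalling bait. The N-terminus, although short, tolerates the equivalent cassette.

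These clones will probably bind antagonist normally yet be badly understimulated. Move the cassette to the N-terminus, keeping the streptavidin-binding peptide next to the receptor. Before committing instrument time, confirm with complete cAMP dose curves that potency and maximum match the similarly expressing untagged lines.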